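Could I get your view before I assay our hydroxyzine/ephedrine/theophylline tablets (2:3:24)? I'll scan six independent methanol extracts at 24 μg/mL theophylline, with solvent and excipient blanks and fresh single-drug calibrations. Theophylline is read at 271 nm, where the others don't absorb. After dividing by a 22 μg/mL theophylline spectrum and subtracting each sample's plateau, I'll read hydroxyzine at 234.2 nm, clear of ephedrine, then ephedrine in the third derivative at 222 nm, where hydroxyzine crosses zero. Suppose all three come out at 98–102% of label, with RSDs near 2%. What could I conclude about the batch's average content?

Let's start with what is in the cuvette: 24 μg/mL theophylline, 2 of hydroxyzine and 3 of ephedrine. We might worry that leftover theophylline swamps the minor drugs. Dividing by its own spectrum turns its contribution into a constant, about 24/22, and subtracting each sample's measured plateau removes it whatever its actual concentration. Multiplying back by the divisor then restores the other two spectra.

How exact must that be? At 234 nm, we have roughly 0.4 absorbance from theophylline and 0.06 from hydroxyzine. A 0.2% plateau error would shift hydroxyzine by just over 1%, while a 10% bias needs about 1.5%, which is large for matched scans in the same solvent.

Ephedrine is more delicate, because differentiation amplifies noise and depends on hydroxyzine's zero crossing. But that crossing doesn't move with concentration, and serious noise would show in our RSDs. A steady bias could escape them, though it would have to cancel a real content error closely to land us on label.

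So we can reasonably conclude that the batch averages close to label for all three drugs. With six representative extracts, each mean has a 95% confidence interval of about ±2%. Tablet-to-tablet uniformity remains a separate question.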